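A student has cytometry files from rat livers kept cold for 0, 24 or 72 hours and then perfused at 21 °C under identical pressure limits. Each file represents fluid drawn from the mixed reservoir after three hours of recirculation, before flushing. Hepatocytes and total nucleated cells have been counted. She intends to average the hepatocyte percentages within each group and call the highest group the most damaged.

Rank the groups as she intends. A sample contains the cells released, and still intact, during its collection window. Severely injured livers release intact hepatocytes late, so a window covering only the first effluent can reverse the order. Her reservoir accumulated cells throughout recirculation, so its hepatocyte count H and nucleated count N already include that late release. Mixing makes the sample representative, and volume cancels in the ratio. Hence 100 × H / N is the accumulated share, and a higher group mean indicates greater injury.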